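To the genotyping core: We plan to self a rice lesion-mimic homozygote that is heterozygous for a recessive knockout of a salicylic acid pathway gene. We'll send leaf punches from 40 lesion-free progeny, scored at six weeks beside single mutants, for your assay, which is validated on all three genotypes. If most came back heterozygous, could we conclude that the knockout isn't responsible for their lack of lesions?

Miscalled genotypes would be the usual worry, but the assay's validation covers that.

Your inference assumes that one mutant copy can do nothing, although its recessiveness was established in another context. A background in which a signal barely clears a threshold can make that one copy decisive.

This is the probable reason why a single defective SID2 copy prevents lesions in Arabidopsis atips1. Whether rice does anything similar is unknown to us, but if so, two thirds of your clean plants would be heterozygous, and you would be dismissing a real suppressor.

Please test for dominant suppression first. Send lesioned siblings too, count the whole family against both 3:1 and 1:3, and confirm that the single mutants reliably form lesions. Complete dominant suppression should give three clean plants per lesioned one, with every lesioned plant carrying two functional copies. If genotypes are instead distributed alike in both classes, you would have grounds to doubt the knockout's role.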